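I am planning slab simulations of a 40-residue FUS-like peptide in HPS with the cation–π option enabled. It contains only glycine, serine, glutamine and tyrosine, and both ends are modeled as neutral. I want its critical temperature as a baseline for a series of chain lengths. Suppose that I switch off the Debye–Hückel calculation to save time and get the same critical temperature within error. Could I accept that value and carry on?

Yes, that agreement is exactly what your peptide should give.

An unchanged critical temperature does call for action when you are preparing to simulate salt effects on full-length FUS in HPS with cation–π attraction. That protein has many charged residues, and its real condensates disappear at intermediate salt. Even so, its simulated critical temperature shows no significant change when the Coulomb term is dropped, and very little when it is doubled. For that system, you multiply the term by four to define low salt and expect a rise of around 4%.

Now look at your composition. None of your four residue types carries a charge in HPS, and neither do your chain ends. The Debye–Hückel energy of a pair is proportional to the product of its two charges, so it is exactly zero for every pair in your box. Both settings therefore sample the same energy function, and any gap between them is sampling noise. Four times zero would still be zero.

Accept the value, keep the usual parameters and move on to your other chain lengths.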